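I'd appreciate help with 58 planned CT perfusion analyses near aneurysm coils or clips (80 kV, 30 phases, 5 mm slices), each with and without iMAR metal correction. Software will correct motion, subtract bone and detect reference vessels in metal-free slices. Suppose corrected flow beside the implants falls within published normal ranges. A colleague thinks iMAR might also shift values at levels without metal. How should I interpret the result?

For iMAR to shift flow at a metal-free level, it must alter either the images there or an input shared across the perfusion calculation. It identifies metal by thresholding and replaces the projection data passing through it. Coils and clips reach thousands of HU, whereas enhanced vessels at 80 kV generally reach hundreds, so the bolus is unlikely to be mistaken for metal. An implant of roughly 5–15 mm occupies about one to four slices. Cone-beam geometry may extend changes into an adjoining slice, but more distant levels have essentially no affected rays to replace.

The shared inputs are mainly the arterial and venous reference curves, which could rescale every map. Here they come from metal-free slices and should be the same in both reconstructions. Small differences in motion correction or automatic vessel selection could add scatter, but are unlikely to cause a systematic shift. The paired analyses allow direct confirmation at a distant level.

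Immediately beside the implant, residual error matters more. Brain tissue enhances by only roughly 5–20 HU, while streaks can reach hundreds. Baseline subtraction removes their constant component, and iMAR should reduce the streaks that fluctuate with movement across the 30 phases. A narrow rim may nevertheless remain unreadable, particularly around dense coil masses, and should be excluded.

Normal-range corrected flow, with plausible enhancement curves and no visible residual streaking, is therefore reasonably read as recovery of usable perfusion information near the implants. Values at metal-free levels should be identical or nearly so with and without iMAR, making the colleague's concern unlikely to affect the interpretation. Because published ranges are broad and software-dependent, the corresponding contralateral territory remains the better reference for mild hypoperfusion in an individual patient.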